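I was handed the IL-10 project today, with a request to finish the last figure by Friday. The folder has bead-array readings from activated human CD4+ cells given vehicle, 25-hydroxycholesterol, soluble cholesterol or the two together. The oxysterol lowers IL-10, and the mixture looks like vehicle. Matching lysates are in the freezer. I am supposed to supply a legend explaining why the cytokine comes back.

I must first find out whether SREBP-2 targets are still repressed in the mixture. Cholesterol can reawaken them despite the oxysterol, and cytokine readings would never reveal that.

I'll run HMGCS1, LDLR, DHCR7 and FDFT1 qPCR on all four lysates per donor, taking 2^(−[target Ct − reference Ct]) as a fraction of that donor's vehicle. If they're still down, I can write that cholesterol probably bypassed the block. If they've rebounded, I'll write only that it counteracted the oxysterol, because a shortage would be unproven and intermediates could still matter.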